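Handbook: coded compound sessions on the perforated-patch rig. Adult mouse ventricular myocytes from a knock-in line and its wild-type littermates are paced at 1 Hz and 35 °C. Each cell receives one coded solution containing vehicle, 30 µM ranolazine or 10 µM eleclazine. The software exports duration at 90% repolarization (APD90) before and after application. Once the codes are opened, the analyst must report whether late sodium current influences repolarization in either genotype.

A quick analysis that pools both drugs as "late current blockers" could average opposite responses and wrongly report that the current does nothing.

1. Keep the compounds apart. Eleclazine should shorten APD90, whereas ranolazine should lengthen it. Mice have almost no functional IKr, but ranolazine may block other potassium currents. The mechanism is unknown.
2. Express every response as 100 × (after − before)/before, and compare it with vehicle over the same interval, so that drift is not credited to a drug.
3. Base the conclusion on eleclazine, since its greater selectivity makes the response easier to attribute.
4. Examine the treated littermates. Expect shortening there too, which points to a role for normal late current. Shortening in knock-in cells alone cannot establish a mutation-specific effect.
5. Verify inhibition under voltage clamp at both working concentrations. If both drugs reduce late current while APD90 diverges, suspect extra targets of ranolazine.
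6. Take effect sizes from your own pilot sessions, because existing evidence is slim and other doses or pacing rates may behave differently.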